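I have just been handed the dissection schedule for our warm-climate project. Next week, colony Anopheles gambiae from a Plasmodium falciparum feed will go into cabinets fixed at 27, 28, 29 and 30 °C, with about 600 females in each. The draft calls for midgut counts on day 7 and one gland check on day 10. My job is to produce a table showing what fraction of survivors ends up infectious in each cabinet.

Suppose I find plenty of oocysts but few positive glands in the hottest cabinet. With one gland date, I could not tell whether the parasites were late or had failed. Nor could I fall back on the midguts, because above 28 °C many established infections never yield gland sporozoites. I need to estimate that conversion separately for each cabinet.

I will keep the midgut counts to get oocyst prevalence, O. Then I will examine about 30 sets of glands daily from day 8, raising that to 50 at 29 and 30 °C if survival allows. Successful development should be mostly over by day 11 at 30 °C, so I will plan through day 15 and continue wherever prevalence is still rising. A curve that stays low and flat means failed conversion.

My table will list O, the gland plateau and conversion, calculated as the plateau divided by O, each with an interval. The plateau answers the question I was given. For planning, I expect to lose roughly six in seven established infections at 30 °C. That expectation rests on little replication, so I will request a second feed.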